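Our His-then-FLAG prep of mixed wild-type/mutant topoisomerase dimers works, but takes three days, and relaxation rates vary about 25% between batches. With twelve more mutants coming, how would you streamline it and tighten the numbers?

I'd keep both tags, run the columns back to back in one day, and assay every mutant against a common reference.

1. Grow and freeze all the pellets ahead, using identical induction conditions. Process three or four mutants at a time alongside a doubly tagged wild type.
2. Batch bind to nickel for 45 minutes and elute straight onto anti-FLAG resin, diluting to about 150 mM salt if the enzyme tolerates it. Skip dialysis and omit DTT, which damages the antibody.
3. Bind for two hours, wash, and elute with 150 µg/mL 3xFLAG peptide.
4. Spin desalt into storage buffer and flash freeze single-use aliquots.
5. Quantify the full-length band against a gel standard, since FLAG peptide and nucleic acid distort A280.
6. Measure initial rates with one lot of supercoiled plasmid, reporting each relative to wild type.

Before starting, assay your existing batches side by side in triplicate. If they now agree, the 25% was mostly assay variation, which the reference should reduce. If they still differ, suspect concentration or active fraction, and compare them by gel and a DNA cleavage assay.

For subtle mutants, use three independent preps. If FLAG capacity or cost becomes limiting, Twin-Strep is a good replacement, best made before cloning all twelve.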